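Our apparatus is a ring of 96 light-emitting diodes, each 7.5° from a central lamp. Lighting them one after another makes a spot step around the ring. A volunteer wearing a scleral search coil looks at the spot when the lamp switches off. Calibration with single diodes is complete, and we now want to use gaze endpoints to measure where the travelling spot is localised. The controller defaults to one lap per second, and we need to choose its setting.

A spot making f laps per second at radius R covers v = 2πRf degrees per second. The saccade to it has amplitude gR, where gain g declines approximately as

g = 0.39 + 0.56 exp(−0.010v).

The endpoint therefore lies R(1 − g) inside the ring. The default gives 47°/s and a shortfall of about a quarter, although attention could follow twice that rate. Discrete steps do not remove this error, nor does a precise coil. It appears to arise in saccade programming and should not be read as perceived location.

To bound it, fix the lowest acceptable g and invert:

v_max = −100 ln[(g − 0.39)/0.56].

Choosing 0.85 yields about 20°/s. Hence f_max = v_max/(2πR), or 0.42 laps per second, roughly 25 ms per diode. A wider ring needs a proportionally longer lap.

The constants and linear scaling have limited support. Check them with stationary lights and rates around 0.42, varying viewing distance to change R. Switch the spot off at saccade onset, retain short responses, and refit.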